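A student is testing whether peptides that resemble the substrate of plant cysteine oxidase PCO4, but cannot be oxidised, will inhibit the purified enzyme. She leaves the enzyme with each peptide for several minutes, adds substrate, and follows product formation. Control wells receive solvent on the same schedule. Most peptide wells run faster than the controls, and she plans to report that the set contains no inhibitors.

The enzyme met each mimic before it met substrate, and that detail could reverse her conclusion.

**1. Why do faster rates fail to rule out inhibition?**

Preincubating PCO4 with an unreactive mimic can raise its rate several-fold, enough to outweigh real inhibition. The proposed explanation, still unproven, is that binding without turnover leaves the enzyme in a more active conformation that persists after substrate displaces the mimic. Solvent controls match the wait but lack this exposure, so dividing by them leaves the enhancement in the result.

**2. How should she repeat the experiment?**

She should prepare double-strength enzyme with Fe(II) and ascorbate, and double-strength substrate with TCEP. For the main screen, the candidate goes into the substrate mix, so both peptides reach the enzyme together. In parallel wells it goes into the enzyme mix. Each arrangement needs its own vehicle and unrelated-peptide controls.

After holding the mixes apart for six minutes at 25 °C, she combines equal volumes. Suitable final concentrations are 0.1 µM enzyme, 20 µM substrate, 200 µM candidate, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP, at pH 8. She quenches samples in formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes, then chooses the linear range for each condition, since faster wells exhaust substrate earlier.

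**3. What can she conclude from the new rates?**

She calculates R = candidate rate / vehicle rate for each arrangement. A candidate is a hit if simultaneous addition puts R below one by more than control scatter, and a dose-response in that order confirms it. R near one does not exclude binding, because some enhancement may remain. A lower R after preincubation suggests slow inhibition, and a higher one suggests priming. Before claiming activation, she should check that the increase exceeds that from unrelated peptide, and compare absolute rates with freshly diluted enzyme to rule out simple protection during the wait.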